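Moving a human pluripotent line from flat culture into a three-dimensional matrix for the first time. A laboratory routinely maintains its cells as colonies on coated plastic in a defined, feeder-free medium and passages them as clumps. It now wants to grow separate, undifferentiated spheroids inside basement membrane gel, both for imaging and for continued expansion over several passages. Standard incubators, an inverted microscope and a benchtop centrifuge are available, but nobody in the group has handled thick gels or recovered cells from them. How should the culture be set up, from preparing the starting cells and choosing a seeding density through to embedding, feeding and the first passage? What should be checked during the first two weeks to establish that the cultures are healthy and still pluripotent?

Start by embedding single cells in small domes of growth factor reduced basement membrane gel, using the usual medium plus ROCK inhibitor. Keep a flat culture going as a control and backup.

If the medium lacks albumin, as E8 does, also add 1% (w/v) human or bovine serum albumin for the first 24 hours after each seeding, since sparse single cells in gel can die despite the inhibitor. Dissolve 100 mg per 10 mL of medium and filter-sterilise. Alternatively, 10% CloneR replaces both albumin and inhibitor. Albumin doesn't help in every lab, so compare spheroid counts with and without it in the first run. mTeSR1 already contains albumin.

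Thaw the gel overnight on ice in the fridge, chill the tips and prewarm a 24-well plate. Take cultures at 60 to 80% confluence with little differentiation, dissociate with Accutase for 5 to 7 minutes, strain, count and spin at 200 to 300 g for 4 minutes. Try 2,000, 5,000 and 10,000 cells per 30 µL dome, then keep the density that gives plenty of spheroids without fusion. If single cells survive poorly, clumps of five to ten cells are more forgiving, though less uniform.

Resuspend on ice in at least 70% gel, avoiding bubbles, and place one dome per well. Set at 37 °C for 15 minutes, inverting the plate so cells don't settle and spread on the plastic. Add 500 µL of warm medium with 10 µM Y-27632, and albumin if needed, down the wall. Withdraw the inhibitor after 24 to 48 hours and feed daily, always with warm medium, because cold softens the gel. Use glass-bottomed wells for imaging.

Passage at day 4 or 5, at roughly 100 to 150 µm, before centres darken. Break up the domes in cold cell recovery solution and leave on ice for 30 minutes. Spin at 300 g, preferably cold. A hazy layer above the pellet is residual gel and needs another cold wash. Digest with Accutase for 5 to 10 minutes, count and re-embed with the same seeding supplements. Rinsing tips and tubes with BSA greatly reduces losses.

Expect round, bright spheroids, usually with a central lumen by day 2 or 3, which is normal. Record formation efficiency, diameter and yield at each passage. Dark centres or migrating cells usually call for earlier passaging or lower density. In E8, 2 µM IWP2 throughout can help suppress mesodermal differentiation. At the first and third passages, compare OCT4 and NANOG with the flat culture, aiming for over 90% OCT4 positive, and replate some cells to confirm normal colonies. For longer use, check karyotype and three-germ-layer differentiation.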